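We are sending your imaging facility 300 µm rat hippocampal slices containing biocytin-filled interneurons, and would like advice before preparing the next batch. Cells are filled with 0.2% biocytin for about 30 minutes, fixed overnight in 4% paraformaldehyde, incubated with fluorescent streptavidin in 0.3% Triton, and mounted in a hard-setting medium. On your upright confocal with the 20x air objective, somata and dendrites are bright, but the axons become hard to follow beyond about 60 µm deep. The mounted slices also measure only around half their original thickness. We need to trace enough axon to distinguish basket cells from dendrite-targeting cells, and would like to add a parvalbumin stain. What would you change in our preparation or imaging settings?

I would change the mounting and the objective first. Hard-setting medium is the likely cause of the flattening, and an air objective focusing into tissue suffers increasing spherical aberration, which loses thin axons long before bright dendrites. It also makes depths read about a third too small, so if you measured thickness by focusing, some of the shrinkage is only apparent.

Mount the slices in a non-setting, high-glycerol antifade medium with a 300 µm spacer and a number 1.5 coverslip, filled cell uppermost, after equilibrating them through graded glycerol. Mounting between two coverslips lets you image both sides. Use a 20x to 40x glycerol or multi-immersion objective with enough working distance, and adjust its correction collar. Start with a 1 Airy unit pinhole, 0.2 to 0.3 µm pixels and 1 µm steps, increase laser power with depth, and let the soma saturate. If deep axons remain faint, clear the slices, for example with RapiClear, or use two-photon imaging.

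Incomplete staining is the other candidate. Image an existing slice with an immersion lens, and if axons still fade at the same depth, suspect penetration. For the next batch, use 0.5% Triton and streptavidin at about 1:500 for 48 hours at 4 °C. Your filling is fine, but aim for cells at least 50 µm deep and withdraw slowly so that they reseal. Axons ending in a bulb at the surface were cut during slicing.

For parvalbumin, block in 5 to 10% serum, then use primary antibody for two to three days and secondary overnight, pairing Alexa 488 streptavidin with a far-red secondary. Antibodies penetrate poorly, so reslice at 50 to 60 µm if necessary, after imaging the axon. Whole-cell recording can wash parvalbumin out of the soma, so check distal dendrites and boutons, and trust a negative only if neighbouring cells stain at that depth.

Finally, add DAPI to show the layers. Boutons concentrated around pyramidal somata identify basket cells without a full reconstruction, although vertical rows near the oriens border suggest axo-axonic cells.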